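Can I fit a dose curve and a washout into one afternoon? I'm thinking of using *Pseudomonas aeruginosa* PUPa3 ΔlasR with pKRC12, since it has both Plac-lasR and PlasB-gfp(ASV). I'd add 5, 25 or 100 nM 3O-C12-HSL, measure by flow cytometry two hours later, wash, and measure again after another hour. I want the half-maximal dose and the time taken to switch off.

Cells in this assay glow when signal-bound LasR activates PlasB, and their brightness reflects accumulated GFP minus what degradation and growth remove. In PUPa3, that LasR has to come from the chromosome. The plasmid cassette gives no detectable activity, so expect your ΔlasR cells to stay dark at every dose.

The picture differs from lab to lab, with Plac-lasR restoring responses in some clinical mutants. To check your stock, follow fluorescence and OD in reporter-carrying ΔlasR and ΔlasI cells for six hours or more, with and without signal.

Your doses may also miss the top of the curve. Space them logarithmically from around 1 nM to at least 10 µM, verify a plateau, then fill in near the midpoint. Allow at least six hours for induction, because an early reading misses slower responses at low doses.

Switching off takes hours too. Expect brightness to hold for about an hour after 10 nM and about five after 1 µM before it declines. Use ΔlasI with intact lasR, give induction a full day, and follow washed low-dose and high-dose cultures all the way to baseline.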